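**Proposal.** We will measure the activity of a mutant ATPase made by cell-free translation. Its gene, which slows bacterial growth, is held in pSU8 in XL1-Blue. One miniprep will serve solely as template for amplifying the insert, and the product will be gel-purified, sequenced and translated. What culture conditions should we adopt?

**Review.** Growing cells with a costly construct can enrich variants that cope better. That may be why edited cells lose ground in long cultures expressing a possibly toxic DNA editor. In your system, routine chloramphenicol can select host IS10 just upstream of cat, adding 1.3 kb to the backbone while sparing the insert. Selecting at about 10 µg/ml lessens that risk.

To mislead you, though, the change must reach the measurement. It may well occur in this culture, but it lies outside your amplicon, and only that purified, verified product enters the reaction. Neither plasmid size nor bacterial growth affects the activity measured. Grow an ordinary overnight culture at 25 µg/ml and proceed.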